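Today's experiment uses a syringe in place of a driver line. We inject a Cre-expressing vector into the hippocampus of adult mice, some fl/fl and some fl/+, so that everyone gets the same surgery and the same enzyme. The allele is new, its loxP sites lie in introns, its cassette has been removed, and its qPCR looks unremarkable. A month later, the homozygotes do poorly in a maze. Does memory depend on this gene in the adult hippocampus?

Ask yourselves what those homozygotes were like the day before surgery. They have carried two altered copies in every cell since conception. An allele with all those reassuring features can still make almost no protein, because introns can contain working signals and qPCR sees only a scrap of transcript. Perhaps these mice always had poor eyesight or abnormal brain development. How often alleles fail this badly is unclear, so you check yours.

Give additional fl/fl and fl/+ littermates a matched vector without Cre. Run all four groups through the maze, and measure hippocampal protein against wild type with an antibody that distinguishes paralogs. Check, too, that heterozygote matings give about one quarter homozygotes.

Now concentrate on the homozygotes that never received Cre. If their protein, anatomy and performance are normal, the deficit points to the cells you recombined, which a reporter will identify. If they are somewhat impaired, only the extra impairment belongs to your deletion. And if they do just as badly, you have a lifelong hypomorph, and your precise injection has localized nothing.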